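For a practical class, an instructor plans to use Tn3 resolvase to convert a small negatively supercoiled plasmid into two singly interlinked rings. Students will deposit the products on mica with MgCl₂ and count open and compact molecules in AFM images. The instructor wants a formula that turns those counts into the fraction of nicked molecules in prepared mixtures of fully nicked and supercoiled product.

Let f be the nicked fraction. Let n and s be the probabilities that nicked and supercoiled molecules look open. If both adsorb equally well, the observed open fraction is

p = fn + (1 − f)s, so f = (p − s)/(n − s).

Simply calling open molecules nicked assumes n = 1 and s = 0. Yet closed rings can convert writhe into twist and lose crossings on mica. In small right-handed four-node Xer catenanes deposited with Mg²⁺, s can even exceed n. Resolvase products have a different link geometry, so reversal is only a possibility here, and both probabilities need measuring.

Split one supercoiled product preparation, nick one part and mock-treat the other. After identical cleanup and gel confirmation, image both by the class protocol. Estimate n and s blind from about 100 molecules each over three depositions, leaving untraceable molecules in the totals.

As n approaches s, counting error overwhelms the estimate. If n clearly exceeds s, give the class the formula with those values. Otherwise, have them measure the mixtures on a gel with standards.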